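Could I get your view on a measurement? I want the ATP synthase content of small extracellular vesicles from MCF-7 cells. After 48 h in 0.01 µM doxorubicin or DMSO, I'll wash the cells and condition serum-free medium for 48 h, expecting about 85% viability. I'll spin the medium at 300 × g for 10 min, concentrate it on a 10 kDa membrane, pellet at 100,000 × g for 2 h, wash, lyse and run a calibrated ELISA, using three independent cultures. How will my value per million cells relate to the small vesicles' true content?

I first want to know what else reaches this pellet, because ATP synthase is abundant in mitochondria and probably scarce in small vesicles. A 300 × g spin removes cells but leaves free mitochondria, their fragments and many apoptotic bodies. The 10 kDa membrane retains them all, and 100,000 × g pellets them. Washing simply pellets them again.

Would there be enough to matter? Using rough figures, 85% viability means about 150,000 dead cells per million. At 200 pg of protein each, that is 30 µg, and if ATP synthase makes up 0.3–1%, those cells hold about 100–300 ng. Many will be removed intact, but if just 1–10% of their enzyme escapes the first spin, I collect about 1–30 ng.

Against that, I might expect roughly 0.1–1 µg of small-vesicle protein per million cells. Allowing ATP synthase to be 0.01–0.1% of it, which is an uncertain guess, gives 0.01–1 ng. The debris therefore probably matches or greatly exceeds the signal I want, and the ELISA cannot tell them apart after lysis.

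I also lose vesicles on the membrane and during washing, perhaps half or more. That pulls the value down, but a severalfold loss is unlikely to offset contamination that could easily be tenfold. Nor will DMSO cancel the error, since doxorubicin may change both cell damage and mitochondrial release.

I therefore expect your value to overestimate the small vesicles' true content, possibly by an order of magnitude or more. I would add 2,000 × g and 10,000–20,000 × g spins before concentrating, and assay those pellets too. Because small mitochondrial fragments can survive these spins, I would then use a density gradient or CD9/CD63/CD81 capture, checking whether ATP synthase follows vesicle markers or TOM20 and other mitochondrial markers. Until then, I would report it as ATP synthase in total sedimentable material.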